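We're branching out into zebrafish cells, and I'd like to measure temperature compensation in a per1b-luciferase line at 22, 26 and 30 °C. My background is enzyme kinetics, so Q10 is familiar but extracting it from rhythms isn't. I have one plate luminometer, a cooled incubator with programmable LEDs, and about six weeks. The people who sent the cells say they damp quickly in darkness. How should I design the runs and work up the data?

I'd entrain in the incubator and record in darkness, one temperature per week, entraining the next plate meanwhile. That allows two independent runs per temperature in shuffled order. Damping largely reflects cells drifting out of phase, and three or four cycles should suffice.

- Seed about 30,000 cells per well in white 96-well plates, using 16 to 24 inner wells, in L-15 with serum and 0.5 mM luciferin. Seal well.
- Give three or four 12:12 light-dark cycles at the test temperature, transfer at lights-off, and read every 30 minutes for five days. Avoid stray light, which resets these cells.
- Check first that the reader holds 22 °C at the plate, since many only heat. You may need a cooler room.
- Drop the first 12 to 24 hours, detrend, and fit a damped cosine to each well.

The rate is 1/period, so regress ln(1/period) on measured temperature and take Q10 = exp(10 × slope), using run means as replicates. For example, 25 hours at 22 °C and 24 hours at 30 °C give (25/24)^(10/8), or 1.05. Roughly 0.8 to 1.2 counts as compensated, and 26 °C checks for curvature. With a few shallow cycles, changing waveform may mimic a small period shift, so before claiming Q10 is above or below 1, check that peaks, troughs, and rising and falling crossings each give the same direction as the fit.

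If the first run gives fewer than three cycles, try denser cultures and longer entrainment, then fall back on comparing those four interval estimates, accepting wider uncertainty. Don't measure period under light cycles, because entrainment forces Q10 to 1.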